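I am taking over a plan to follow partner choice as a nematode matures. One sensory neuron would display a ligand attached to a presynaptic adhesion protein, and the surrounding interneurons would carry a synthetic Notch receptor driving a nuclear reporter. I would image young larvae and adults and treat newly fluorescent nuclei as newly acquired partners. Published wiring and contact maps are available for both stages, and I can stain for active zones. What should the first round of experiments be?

The first round should test neurons that touch my donor without receiving its synapses. In the fly antennal lobe, overexpressed neurexin ligand can mark non-partners even though it reaches active zones. Ligand beyond the synapse is the best guess for why, though it could just be more active ligand. I should be ready for similar errors in worms, where a new neighbor might pass for a new partner. Staining would not reveal that, and since labs have had mixed results, I need a direct test.

From the maps, I will list known partners and touching non-partners at each stage, and confirm that both groups express the receptor. I will compare our construct with synaptobrevin and syndecan fusions, whose selectivity in fly glomeruli makes them worth trying first. For each, I will score how often every listed cell lights up, with ligand-free animals as background. Excess non-partner labeling will send me to another domain or a lower dose, then another test.

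I will start the time course only with a ligand that finds known partners and spares non-partners at both ages, and treat unexpected cells as candidates for independent confirmation.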